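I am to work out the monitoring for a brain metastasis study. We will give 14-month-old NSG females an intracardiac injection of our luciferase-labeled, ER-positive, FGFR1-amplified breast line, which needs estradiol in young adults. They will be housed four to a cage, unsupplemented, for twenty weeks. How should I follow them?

What I watch depends on where I expect growth, and everything I know about that comes from animals unlike these. A need that shows in one host can fade in another, since the host supplies the conditions for growth.

Young mice would tell me to expect a quiet body. But past a year of age, mice can support lines like ours outside the brain as well as inside it without estradiol, even with their ovaries removed. The reason is unresolved. Watching only heads, I could miss the disease that ends the study.

So I'll assume that most or all will develop extracranial metastases. I'll image head and body separately at each session, look for a rise above a tumor-free control, and agree humane endpoints for systemic burden beforehand. At necropsy I'll examine organs ex vivo and have lesions counted blind in spaced brain sections.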